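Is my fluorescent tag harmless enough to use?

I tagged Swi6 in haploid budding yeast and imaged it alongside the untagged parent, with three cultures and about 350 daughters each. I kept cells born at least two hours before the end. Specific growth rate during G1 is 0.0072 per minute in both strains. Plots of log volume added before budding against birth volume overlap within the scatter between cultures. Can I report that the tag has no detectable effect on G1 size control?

Best answer: Yes, your comparison supports that statement.

Volume gain becomes misleading when the strains grow at different rates. Daughters of a given birth size keep roughly the same G1 duration under moderate slowing, so a slower strain adds less volume. A tag that both slowed growth and delayed budding could then look harmless, because the two effects would offset each other.

You measured 0.0072 per minute in both strains, however. Log gain is that rate multiplied by the time spent in G1, so matching gains imply matching times. There is no growth difference for a delay to hide behind, and rescoring in minutes would essentially relabel your vertical axis.

Go ahead with the plots you have. To attach a number, group cells by birth volume over the range both strains share, subtract the parent's median log gain from the tagged strain's in each group, and average. Report that beside the variation among parent cultures, so readers can see how small an effect you could have detected. Include the growth rates, and limit the claim to the medium you used.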